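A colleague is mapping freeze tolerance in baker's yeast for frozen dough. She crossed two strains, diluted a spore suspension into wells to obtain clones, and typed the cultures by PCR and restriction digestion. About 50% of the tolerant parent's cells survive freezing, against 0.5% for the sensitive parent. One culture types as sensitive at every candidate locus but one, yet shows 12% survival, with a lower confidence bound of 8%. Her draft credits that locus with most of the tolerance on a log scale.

The draft assumes that this well holds one genotype. Spores stick together, dilution can seed several at once, and a digest can miss a second allele through uneven amplification or a faint band. A minority of fully tolerant cells, carrying tolerant alleles at other loci, could supply nearly all the survivors. I recommend five checks, of which the first and fourth matter most.

1. Sequence all candidate loci from the culture that was actually frozen, together with both parental stocks. Read the raw traces wherever the parents differ. Double peaks at several sites reveal two versions, even if other loci look pure.

2. Mix the parents in known proportions and find the smallest minority detectable at each locus. Even Sanger sequencing generally needs roughly 15–25%.

3. Calculate the tolerant fraction needed, using linear values and the observation's lower confidence bound: f = (observed − low)/(high − low). Here, f = (8 − 0.5)/(50 − 0.5), or about 15%. Dismiss a mixture only if that clearly exceeds the measured detection limit. If survival was inferred from regrowth, far fewer cells could suffice.

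4. Streak for single colonies, then genotype and freeze several separately. Disagreement suggests a mixed culture. Check ploidy as well, since spores sharing a well can mate.

5. List sequence differences from the parents. Subclones inherit their founder's mutations, so also test progeny of independent crosses and the reciprocal genotype. Remember that variants already in a parental stock can recur in independent progeny.

There is little evidence on how often such cultures mislead, and her subclones will be the best guide for this one. She can accept the assignment once tolerance consistently follows the locus across verified clones. For now, the draft should say that the detected genotype implicates it, with mixture and other genetic differences not excluded.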